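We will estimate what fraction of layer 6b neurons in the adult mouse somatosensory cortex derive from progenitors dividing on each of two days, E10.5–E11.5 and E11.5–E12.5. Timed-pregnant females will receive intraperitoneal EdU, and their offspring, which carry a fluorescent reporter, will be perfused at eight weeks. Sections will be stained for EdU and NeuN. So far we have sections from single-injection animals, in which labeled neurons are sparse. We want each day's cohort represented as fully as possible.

Schedules will be chosen for pup survival first, and coverage will be measured afterward. Injecting every four hours on both days would minimize missed S phases, but on the later day it risks losing nearly every pup to stillbirth or abandonment.

Separate ICR dams, mated to reporter sires, will cover each window at 15 mg/kg per injection. The earlier group will receive six injections four hours apart, with breeding planned around roughly 40% pup loss. The later group will receive four injections, at noon on E11.5, 18:00, midnight, and 06:00, taking noon on the plug day as E0.5.

Survival under the lighter schedule has not been quantified, so we will follow pilot litters through nursing. Heavy losses will trigger fewer, more widely spaced injections.

At birth, we expect roughly five to six times the labeled subplate density of single-injection controls. Adult coverage will be EdU and NeuN double-positive cells divided by all NeuN-positive cells in the 50 µm above the white matter, sampled at several rostrocaudal levels. Because windows can overlap, a sum near 100% will not establish saturation.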